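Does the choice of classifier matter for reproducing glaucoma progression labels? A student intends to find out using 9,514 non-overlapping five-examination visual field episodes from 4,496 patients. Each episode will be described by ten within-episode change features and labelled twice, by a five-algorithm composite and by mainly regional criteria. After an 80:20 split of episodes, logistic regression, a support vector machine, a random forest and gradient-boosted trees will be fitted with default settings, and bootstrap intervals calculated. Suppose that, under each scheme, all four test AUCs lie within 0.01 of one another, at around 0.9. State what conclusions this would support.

The results would support the conclusion that classifier choice makes little practical difference for these features and labels. All four methods reproduce both labelling schemes well, and logistic regression is a reasonable choice because it is the simplest to fit and interpret.

The test set contains about 1,900 episodes, and all models are assessed on the same ones. The bootstrap intervals will show how precisely the gaps are estimated, but an AUC difference of 0.01 or less would rarely justify a more complicated model. Agreement between linear and flexible methods suggests that a weighted sum of the ten features captures most of the signal these models can extract at default settings.

Splitting by episode does put some patients in both training and test sets. For that to inflate performance appreciably, a model would need to recognise a patient and use that identity to predict the label. There is little opportunity here. Patients contribute only about two episodes on average, episodes share no examinations, and both features and labels describe change within each episode. Moreover, logistic regression, with eleven coefficients fitted to about 7,600 episodes, cannot memorise individuals, yet it matches the tree ensembles that could. The overlap is therefore very unlikely to explain either the high AUCs or their similarity.

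Under both the composite and the regional criteria, the ten change features are enough to reach an AUC of about 0.9, whichever of these classifiers is used.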